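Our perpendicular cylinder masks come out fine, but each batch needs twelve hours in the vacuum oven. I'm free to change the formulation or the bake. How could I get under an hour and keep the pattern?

Try a hotter, shorter bake first. Assuming PS-b-PMMA on a neutral underlayer, a few minutes on a hotplate at 220 to 250 °C under nitrogen commonly replaces an overnight anneal. The chains move much faster, and the wafer reaches temperature in seconds.

Keep your formulation and thickness, and run chips at 210, 230 and 250 °C for 2, 5 and 15 minutes. My first pick would be 230 °C for five. Compare pitch, hole size and defects with an oven control, and take the mildest bake that matches. Small grains call for more time or heat, while dewetting or thickness loss calls for less. If brush grafting is part of the twelve hours, that can usually drop to 5 to 10 minutes at 250 °C too.

If ordering is still slow, as it can be with a large diblock, replace 10 to 30% of the solids with roughly 3k PS and PMMA in the block ratio. These speed ordering, mainly at the top of that range, but can shift pitch, hole size and the underlayer's neutral window, so recheck all three. Pushing on to about half the solids with 1k chains may lay the cylinders flat on your usual underlayer, probably because such short chains gather at the substrate. Solvent vapour annealing is the fallback for polymers that cannot take the heat, though it is harder to reproduce.

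Before switching a whole batch, take one chip through PMMA removal and etching, because a good top view does not guarantee holes that go through.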